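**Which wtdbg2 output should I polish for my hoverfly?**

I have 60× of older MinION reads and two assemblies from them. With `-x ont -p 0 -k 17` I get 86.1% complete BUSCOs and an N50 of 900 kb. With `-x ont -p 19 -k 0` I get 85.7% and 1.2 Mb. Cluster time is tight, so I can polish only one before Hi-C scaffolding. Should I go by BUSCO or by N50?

**Best answer**

You may be able to improve on both numbers and still polish only once. Nearly tied scores need not represent the same genes. Your first run used plain k-mers and your second compressed the homopolymers, which can leave holes in different parts of the genome.

Open the two full BUSCO tables, produced with matching settings, and count the IDs complete only in the 85.7% assembly. As a fraction of all IDs searched, that approximates your best possible gain. Then check a whole-genome alignment for contigs that run across the other assembly's breaks.

If either check turns something up, use quickmerge's wrapper, with the more complete assembly first as the query:

`merge_wrapper.py plain.fa compressed.fa -ml 10000 -l 1200000`

Before polishing anything, require better completeness and contiguity than either parent, a sensible length and no real rise in duplicates. This has not been widely validated, so compare Flye as well if you can afford it. Polish and purge the winner, check it against short-read k-mers, and inspect the Hi-C map, since wrong joins flatter N50.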